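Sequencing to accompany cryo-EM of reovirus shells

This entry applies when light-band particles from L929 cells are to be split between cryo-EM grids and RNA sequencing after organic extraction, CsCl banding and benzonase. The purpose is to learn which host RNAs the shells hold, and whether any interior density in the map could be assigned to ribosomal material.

1. Purify 2 × 10^8 uninfected cells exactly like the 2 × 10^8 infected cells, in replicate, recovering 250 µL at band height. This matters most, because that shell-free fraction also gives host reads.

2. Sequence both and shortlist transcripts enriched at least eightfold over the mock at adjusted p < 0.01. Abundance alone cannot separate contents from background.

3. Measure 18S separately, since read proportions can hide nonselective capture. Incubate equal volumes of dialysed band and mock with 1 U/µL benzonase (1 h, 37 °C), and quench with EDTA.

4. Extract with a recovery spike to track losses. Run 18S RT-qPCR with an extraction blank and no-RT controls to expose contamination and DNA.

5. Compare cycle values. When the mock contains much more than the blank and falls within two cycles of the band, background can account for much of the rRNA. Failing that, the mock does not explain it, and its location requires its own experiment.

6. Report enriched transcripts as candidates. Deposit interior density as unassigned unless direct evidence identifies it.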